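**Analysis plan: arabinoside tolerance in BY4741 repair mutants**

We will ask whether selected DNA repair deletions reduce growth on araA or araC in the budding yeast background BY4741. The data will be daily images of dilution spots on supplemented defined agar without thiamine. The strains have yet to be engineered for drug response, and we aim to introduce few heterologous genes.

Strains will receive only human adenosine kinase and deoxycytidine kinase. This pair sensitises W303 without a foreign transporter, so including hENT1 by default could waste a gene.

To set doses for BY4741, we will follow threefold dilutions of unmodified cells, the kinase parent and its Pol δ proofreading mutant for five days on DMSO and about 10–400 μM of each drug. If nothing separates mutant from parent, we will confirm kinase expression, then try hENT1 and recalibrate. If a dose separates them, we will score the deletions there and at one higher concentration.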